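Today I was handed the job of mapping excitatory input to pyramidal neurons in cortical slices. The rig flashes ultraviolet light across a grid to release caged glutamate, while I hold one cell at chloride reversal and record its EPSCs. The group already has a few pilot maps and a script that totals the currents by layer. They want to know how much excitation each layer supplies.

I can only count inputs that fire. Each flash also drives parvalbumin (PV) interneurons, which spike first and probably keep some excitatory neighbors silent. My holding potential cannot restore those spikes, and the loss varies by layer, so one scaling factor won't work. GABA-A blockers would cause epileptiform activity. I'll express halorhodopsin in PV cells and apply 593 nm light from 7 ms before until 60 ms after each flash. Mapping every cell with and without yellow light will show the bias here, and I'll treat the silenced map as the better estimate.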